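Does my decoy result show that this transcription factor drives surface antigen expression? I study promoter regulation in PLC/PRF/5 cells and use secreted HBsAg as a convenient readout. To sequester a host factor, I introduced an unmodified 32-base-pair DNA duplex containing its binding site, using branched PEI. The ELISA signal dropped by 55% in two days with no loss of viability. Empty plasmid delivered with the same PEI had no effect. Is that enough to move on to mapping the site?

Not yet, because a duplex with no binding site might give you the same result. Short DNA bound to branched PEI, including unrelated duplexes, can cut HBsAg output roughly in half in healthy cells. Plasmid complexes do not share this activity, so your empty vector cannot exclude it. Testing the polymer and duplex separately would not help either.

Order an unmodified 32-base-pair duplex lacking the site, and complex it at the identical dose and PEI-to-DNA mass ratio. Run it beside the decoy at several doses. Your specific effect is 1 − (decoy signal ÷ control duplex signal). If both leave 45% of the untreated signal, that effect is zero. Show each against untreated cells too, since the calculation assumes that the effects multiply.

Then try the pair in a non-PEI reagent, checking entry with a fluorescent duplex, and quantify S RNA. A real transcriptional decoy should lower that RNA relative to the control with either carrier.

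This behavior has been characterized in few cell models, so let your control duplex tell you how large it is in yours.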